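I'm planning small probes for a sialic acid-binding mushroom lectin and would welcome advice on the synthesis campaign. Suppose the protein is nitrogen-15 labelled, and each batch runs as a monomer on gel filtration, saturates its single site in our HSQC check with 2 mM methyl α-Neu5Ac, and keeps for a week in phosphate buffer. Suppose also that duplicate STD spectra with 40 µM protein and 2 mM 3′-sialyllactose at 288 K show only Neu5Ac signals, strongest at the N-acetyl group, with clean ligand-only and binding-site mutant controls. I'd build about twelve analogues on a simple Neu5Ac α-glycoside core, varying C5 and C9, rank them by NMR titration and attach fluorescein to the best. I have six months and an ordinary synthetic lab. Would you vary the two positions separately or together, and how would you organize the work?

Your simple core looks well justified. The main risk in dropping the lactose would be losing part of the binding epitope, but the STD signals come only from Neu5Ac and, more decisively, the methyl glycoside saturates the site by itself. The ligand-only and mutant controls make direct irradiation and nonspecific binding unlikely explanations. A monomer with one site should give interpretable titrations, and a week of stability is ample for running them.

The strong N-acetyl signal suggests close contact at C5, so large groups there may abolish binding. It cannot tell you whether the pocket has spare room, which is what a few small replacements will reveal. C9 may be more tolerant, although I am less sure of that because STD says little about hydroxyl contacts. Changing both at once could hide a gain at one position behind a loss at the other. Fluorescein could also alter affinity, but the silent lactose suggests that the aglycone points toward solvent, making it the natural attachment point.

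I would go ahead, varying the positions separately and then combining the winners. Spend the first two months making a gram-scale α-glycoside with a short, protected aminoalkyl aglycone and converting portions into the C5 amine and C9 azide intermediates. Over the next two, prepare the parent, about four C5 analogues, such as propionyl, glycolyl, fluoroacetyl and methoxycarbonyl, and about five C9 amides ranging from acetamide to biphenylcarboxamide. Titrate them by HSQC as they arrive, ranking by fitted dissociation constant. Month five can go to two or three doubly modified compounds, leaving month six to couple fluorescein to the best and measure the finished probe's binding.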